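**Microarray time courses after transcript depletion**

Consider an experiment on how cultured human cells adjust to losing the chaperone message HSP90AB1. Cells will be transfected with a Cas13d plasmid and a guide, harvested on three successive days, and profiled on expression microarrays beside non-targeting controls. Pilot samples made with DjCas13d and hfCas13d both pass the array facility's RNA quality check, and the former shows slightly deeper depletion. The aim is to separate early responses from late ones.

Select the enzyme from the target's expression level. If baseline data place it among the top 5% of transcripts, as is likely for this chaperone, use hfCas13d and accept a small loss of knockdown. Poor depletion calls for another guide.

The reason lies inside the cell, so it applies to arrays as much as to sequencing. Target recognition turns on indiscriminate RNA cleavage, and plentiful targets turn on more. DjCas13d can then raise or lower hundreds of transcripts in samples that pass quality control, mimicking an early response. Time-matched non-targeting controls contain idle enzyme and cannot correct this. Usually hfCas13d depletes similarly with much less disturbance.

Experience is limited and inconsistent across laboratories, so verify the choice before hybridizing. For each enzyme, measure a co-expressed, untargeted fluorescent protein at 24 to 48 hours and compute the targeting signal divided by the non-targeting signal. A consistent value below one suggests collateral activity, though a normal value cannot exclude it. Validate the principal responses by a method that does not use Cas13.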